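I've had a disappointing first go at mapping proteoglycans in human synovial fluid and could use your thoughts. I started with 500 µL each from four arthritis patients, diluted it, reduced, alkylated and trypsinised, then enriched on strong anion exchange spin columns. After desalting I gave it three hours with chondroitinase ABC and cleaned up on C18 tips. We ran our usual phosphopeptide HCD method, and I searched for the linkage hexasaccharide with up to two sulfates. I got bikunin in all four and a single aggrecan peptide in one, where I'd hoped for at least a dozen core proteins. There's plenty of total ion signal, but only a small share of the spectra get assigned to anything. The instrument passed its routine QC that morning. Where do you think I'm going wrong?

My main suspect is hyaluronan, which is abundant in synovial fluid and competes for both the column and chondroitinase. Pretreat with Streptomyces hyaluronidase, which spares chondroitin sulfate, remove fragments on a 10 kDa filter before trypsin, and wash the column with 0.2 to 0.3 M NaCl. Then run chondroitinase overnight. Compare treated and untreated halves of one sample.

First, though, extract m/z 362.11 from your existing MS/MS data. Sugar ladders spaced 379 Da apart without peptide fragments support hyaluronan carryover. Unassigned spectra with peptide fragments suggest a narrow search, so allow phosphate, sialic acid, fucose, longer stubs (octasaccharide, 1372.392 Da) and semitryptic cleavage. Poor backbone coverage calls for stepped HCD around 20, 30 and 40%.

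If longer stubs persist, co-enriched DNA may be inhibiting chondroitinase. That's uncertain in synovial fluid, so test one desalted aliquot with Benzonase and refilter before chondroitinase.

Finding bikunin shows the chemistry works. If it still dominates, analyse separate 0.4, 0.8 and 1.6 M salt elutions.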